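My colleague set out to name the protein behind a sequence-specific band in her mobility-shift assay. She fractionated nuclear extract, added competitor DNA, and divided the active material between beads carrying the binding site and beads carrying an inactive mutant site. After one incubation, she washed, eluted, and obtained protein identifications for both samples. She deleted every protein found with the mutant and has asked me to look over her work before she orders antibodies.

Subtracting one parallel pull-down from another is customary, but it can leave a long list of incidental binders while deleting the answer. A real factor often sticks a little to mutant DNA too.

Before buying antibodies, she should repeat the purification and treat her existing incubation as a clearing step. The material to keep is the unbound liquid. What comes off the mutant beads should be incubated with fresh wild-type beads, and what comes off the wild-type beads with fresh mutant beads. DNA loading should match, and each round needs about an hour in the cold. This reduces sticky proteins on both sides and leaves little factor to contaminate the control.

She should wash the second beads alike, elute with salt steps, and submit the active fraction alongside its counterpart. Many proteins may still appear only with wild type, so spectral counts and distinct peptides should set her priorities.

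The approach has not been widely tested. She should proceed only if gel shifts show that activity withstands two incubations, stays in the first mutant supernatant, and largely leaves the wild-type one.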